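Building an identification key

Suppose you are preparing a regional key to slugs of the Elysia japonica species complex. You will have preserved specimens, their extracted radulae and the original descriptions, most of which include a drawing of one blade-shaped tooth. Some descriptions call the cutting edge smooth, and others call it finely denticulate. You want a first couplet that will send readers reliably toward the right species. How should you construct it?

Build the couplet on several characters, comparing tooth tips, pericardium and dorsal sinuses, and check the groups against DNA. In Elysia aowthai, a member of this complex, smooth and finely denticulate teeth can share one radula, so one animal could key out both ways. The cause is unknown. Sparse evidence shows that older teeth can bear denticles while the active tooth looks smooth. Before accepting "smooth", inspect every clean, intact edge in both limbs by scanning electron microscopy, and report mixtures. Let no couplet rest on denticulation alone.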